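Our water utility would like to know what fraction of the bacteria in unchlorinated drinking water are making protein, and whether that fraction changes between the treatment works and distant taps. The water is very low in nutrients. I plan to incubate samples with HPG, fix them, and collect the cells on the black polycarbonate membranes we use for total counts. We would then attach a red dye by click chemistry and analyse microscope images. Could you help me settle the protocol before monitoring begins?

Most laboratories would start with a standard azide kit and count directly on the filter, often after embedding it in agarose. That risks making your water look much quieter than it is. Among Southern Ocean prokaryotes, standard azide shows only about half as many active cells as picolyl azide with copper protectant, and twice the copper or azide does not clearly help. Plan around the complete picolyl kit. Since your dye and membrane differ from those it is established for, settle the choice on one pair of filters.

1. Prepare one live sample and one killed before HPG addition. Fix and filter them, and cut both filters into wedges.
2. Process a live and a killed wedge by your intended red-dye protocol.
3. Leave a second pair unembedded. This is a cheap precaution, as agarose applied before clicking doubles background in aged seawater on white polycarbonate.
4. Immerse each of these in 300 µl of kit mixture with 10 µM Alexa Fluor 488 picolyl azide and a 2:1 CuSO4/protectant mix giving 2 mM copper. Allow 30 minutes at room temperature away from light, and wash.
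5. Dry this pair, cells downward, on slides coated with 3% gelatine, and pull the membranes off. In aged seawater, the move to glass lowers background around threefold.
6. Compare DAPI counts before and after transfer. Examine the peeled membranes as well, because fragments can make recovery look better than it is.
7. Within each protocol, image live and killed cells at one fixed exposure, covering at least 800 DAPI-stained cells per replicate. Give each protocol its own threshold, with under 2% of its killed cells positive.

If the picolyl and gelatine preparation raises the positive fraction without substantial cell loss, adopt it for every tap. If transfer loses many cells, repeat the comparison with picolyl staining on the membrane. If there is no gain, keep your red-dye protocol.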